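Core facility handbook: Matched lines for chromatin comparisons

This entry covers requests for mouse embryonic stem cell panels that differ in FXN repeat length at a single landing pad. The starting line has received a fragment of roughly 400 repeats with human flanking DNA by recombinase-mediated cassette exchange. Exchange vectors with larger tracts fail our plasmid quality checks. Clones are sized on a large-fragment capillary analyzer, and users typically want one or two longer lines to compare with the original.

Make a single double-strand break next to the installed repeat with wild-type Cas9 ribonucleoprotein, then screen for the rare longer clones. Expect most to remain the same length and about 3% to gain roughly 100–240 copies. Do not substitute a nickase to preserve the flanks. Although nicks expand the C9orf72 hexanucleotide, they may do nothing useful at FXN, for reasons that are unknown.

1. Design one guide to cut unique DNA about 15 bp from the repeat. Test each side separately where possible, because yields can differ. A downstream cut can work at FXN.
2. Pilot the nuclease alongside a nickase. The evidence is limited, findings differ among laboratories, and your cassette may behave differently.
3. Combine about 120 pmol Cas9 with 230 pmol guide RNA, let the complex form, and electroporate two million cells. Omit donor DNA and drug selection, since neither is required. Subclone untreated cells to measure background instability.
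4. Seed onto feeders, transfer to gelatin two days later, and isolate colonies ten days after electroporation.
5. Collect 200–300 colonies, which should supply around six to ten expansions. For frequency p, ln(0.05)/ln(1−p) colonies give a 95% chance of at least one. Revise p after the first plate, because a drop from 3% to 1% raises that minimum from about 100 to 300.
6. Amplify across the tract and run the products on the analyzer with a parental sample. An absent peak can reflect a lost primer site and does not count as expansion.
7. Submit candidates for long-read sequencing, because product size alone cannot establish repeat purity or exclude mosaicism.
8. Read both flanks, expecting small indels at the cut. Supply cut but unexpanded siblings with the panel so users can separate indel effects from length effects. Before a second round, confirm that the guide target is still intact.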